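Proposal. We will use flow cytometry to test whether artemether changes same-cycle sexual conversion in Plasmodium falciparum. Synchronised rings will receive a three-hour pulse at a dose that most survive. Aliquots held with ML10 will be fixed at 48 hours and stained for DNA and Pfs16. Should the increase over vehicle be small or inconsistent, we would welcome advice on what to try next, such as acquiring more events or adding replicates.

Review. The usual objection, that extensive killing distorts conversion rates, is met by your choice of dose.

My concern is that both fallbacks refine a measurement taken partway along the pathway of interest. Where a treatment can swell an intermediate without advancing it, greater precision merely makes the overestimate more persuasive. Hydra treated with gadolinium display many more of the actin cups that take up fluid, yet, for unresolved reasons, no detectable surplus of dye-filled vesicles.

Your Pfs16 gate could be counting the equivalent of cups. Following a dihydroartemisinin pulse on rings, that fraction can go up within the cycle while developing gametocytes show no detectable change. This rests on little evidence, and whether artemether behaves likewise is unknown, but extra replicates might lend significance to a spurious induction.

I would next add a developmental endpoint to the same cultures. Keep a portion in N-acetylglucosamine after washout on day 0, and measure parasitaemia in each arm on day 1, before rupture. Count D-shaped or elongated gametocytes on day-4 Giemsa smears, with a later smear for delay. Report gametocytaemia alongside 100 × day-4 gametocytaemia / day-1 parasitaemia. Claim increased conversion only if these counts, or an independent reporter such as gexp02, support the cytometry.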